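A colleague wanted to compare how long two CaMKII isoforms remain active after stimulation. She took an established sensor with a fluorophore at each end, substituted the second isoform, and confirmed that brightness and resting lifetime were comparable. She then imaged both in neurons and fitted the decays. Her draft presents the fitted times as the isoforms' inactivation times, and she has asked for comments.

The draft needs evidence that the new sensor assembles. Her controls show that the fluorophores work, but a bright subunit can still fail to join a holoenzyme. Because neighbours prolong each other's activity by phosphorylation, such a failure could pass for a naturally fast isoform. Double tagging appears to cause poor assembly in β while sparing α, although the evidence is from lysate and native neuronal subunits might partly compensate.

She should express both sensors and their singly tagged counterparts separately in HEK293 cells, then pass cleared lysates over Superose 6 while monitoring GFP fluorescence. Extra late peaks would indicate poor assembly, provided a denaturing gel shows intact protein. Correlation spectroscopy with a monomeric control offers a second estimate of size. An autophosphorylation mutant would help show whether the sensor has any sustained activity to lose.

If assembly is abnormal, she should reposition the tags and repeat both sizing and imaging. A kinetic difference that persists after repair may well be biological. For now, the draft should compare sensors and acknowledge assembly as a possible explanation.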